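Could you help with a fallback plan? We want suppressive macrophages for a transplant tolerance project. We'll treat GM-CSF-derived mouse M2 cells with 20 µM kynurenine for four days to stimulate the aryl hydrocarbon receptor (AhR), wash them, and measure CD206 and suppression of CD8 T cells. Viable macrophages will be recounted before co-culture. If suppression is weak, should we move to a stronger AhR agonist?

Losing cells during treatment shouldn't explain a weak result, since you recount the live ones.

I'd question the step from "this metabolite has a receptor" to "a better ligand will work better". If cells must first turn a metabolite into the active substance, the response waits on that conversion. A short exposure misses it, and a substitute ligand supplies none of the raw material.

Macrophages process kynurenine into quinolinate, and kynurenine takes about nine or ten days to raise CD206. Day four will probably undersell it, and a stronger agonist could lead you to abandon a workable approach.

Try 20 µM quinolinate next. It is the likely mediator, probably working through NMDA receptors, Foxo1 and PPARγ, and it acts within about a week. Compare it with equimolar kynurenine and vehicle on days six and nine, each with and without the kynurenine 3-monooxygenase inhibitor UPF648. Confirm by mass spectrometry that the drug lowers quinolinate. For suppression, start near five T cells per macrophage and adjust until controls barely suppress. If only kynurenine loses its effect under the block, build your preparation around quinolinate.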